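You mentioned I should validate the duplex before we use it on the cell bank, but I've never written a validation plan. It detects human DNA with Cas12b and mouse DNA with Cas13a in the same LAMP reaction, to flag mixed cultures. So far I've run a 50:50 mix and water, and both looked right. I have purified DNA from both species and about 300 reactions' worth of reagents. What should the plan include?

The plan mainly needs to establish how little of each species you can detect in an excess of the other, because the dominant LAMP reaction can starve the weaker one, which a 50:50 mix won't reveal. Start with a page fixing the purpose, DNA input, run time and pass criteria. A reasonable goal is detecting 1% of either species in 10 ng total DNA.

Spend about 40 reactions on water, pure human and pure mouse DNA, including your highest likely input. Each species should light only its own channel. Watch the mouse channel with pure human DNA, because in some setups activated Cas12b also cuts RNA reporters, making a clean human line look mixed. If it rises above water, even with Cas13a left out, try poly(U), which AapCas12b tends to spare, with HheCas13a, checking that this enzyme works in your one-pot mix. Once the channels are clean, set each cutoff from the opposite species' signal, using the mean plus at least three standard deviations at a fixed time, then lock it.

Use about 50 on mixtures at 10%, 1%, 0.1% and 0.01% in both directions, with six replicates each. Confirm the lowest consistently positive level with 20 replicates per direction, requiring 19 positives. Spread those 40 over three days, with fresh dilutions and ideally a second operator. If one species is missed in mixtures but detected alone at the same amount, reduce the competing primers and repeat before going further.

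Next, give about 60 to blinded samples taken through your routine extraction. Include several authenticated lines of each species, mixtures of counted cells near your limit, and any other species you culture, especially rat or hamster. Require every pure line and every mixture above the limit to be called correctly. Counted cells matter because aneuploidy makes DNA percentages differ from cell percentages.

That leaves about 110 for controls and repeats. Every run needs water, both pure DNAs and a weak mixture in each direction. A sample with neither signal is invalid, and a double positive should be re-extracted and confirmed by species-specific PCR. Make single-use control aliquots now, away from finished reactions.

Finally, state the limits in the report. This test won't detect one human line contaminating another, so you still need STR profiling for identity.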